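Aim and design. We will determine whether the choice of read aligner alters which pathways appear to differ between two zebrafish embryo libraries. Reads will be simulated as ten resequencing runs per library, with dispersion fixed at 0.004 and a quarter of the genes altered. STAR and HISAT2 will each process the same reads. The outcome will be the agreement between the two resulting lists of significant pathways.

Pathway testing. Ten runs per library would ordinarily justify gene set enrichment analysis (GSEA) with sample permutation. However, that procedure yields many spurious sets when simulated dispersion is no higher than 0.01, so we would partly be measuring agreement between errors.

For each aligner, genes will therefore be sorted from most upregulated to most downregulated and submitted to unweighted preranked GSEA, which permutes genes and avoids this artifact. Any pathway reaching a false discovery rate below 0.05 under only one aligner will be retested with camera, which adjusts for intergene correlation, before we report it as aligner-dependent.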